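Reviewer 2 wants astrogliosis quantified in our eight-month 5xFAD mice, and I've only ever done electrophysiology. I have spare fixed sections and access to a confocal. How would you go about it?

I'd stain for GFAP and report total and clustered percent positive area in cortex and each hippocampal subregion against age-matched wild-type littermates. At eight months gliosis should be obvious, especially in deep cortex and subiculum. Aim for five or six mice per group, balanced for sex, with three or four matched sections each.

Assuming 30 to 40 µm free-floating sections, wash in PBS and block for an hour in 5% normal goat serum with 0.3% Triton X-100. Incubate overnight at 4°C in rabbit anti-GFAP, typically 1:1,000. Wash three times, add goat anti-rabbit Alexa Fluor 647 at 1:500 for two hours at room temperature, wash, add DAPI and mount. Pilot this with a no-primary control, then stain all groups together. If your spares are 300 µm recording slices, resection them or use perfused tissue, since antibodies penetrate poorly.

Take 20× stacks of equal depth with identical settings, chosen so the brightest 5xFAD section doesn't saturate. Pick fields using DAPI to avoid bias. In Fiji, make maximum projections, apply one threshold to coded images and measure area fraction.

GFAP can rise near plaques but fall elsewhere, so a whole-hippocampus total may hide gliosis. Evidence for this is mixed, so check both measures. For clustered area, filter the same mask with Analyze Particles, starting at a 1400 µm² minimum. Confirm on pilot images that this keeps clusters and drops most isolated astrocytes, then fix the cutoff.

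Average to one value per mouse for each region and measure, just as you would avoid treating cells as independent animals, and compare groups with Welch's t-test, correcting for multiple comparisons. Add a plaque stain only if you need to show plaque-associated gliosis.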